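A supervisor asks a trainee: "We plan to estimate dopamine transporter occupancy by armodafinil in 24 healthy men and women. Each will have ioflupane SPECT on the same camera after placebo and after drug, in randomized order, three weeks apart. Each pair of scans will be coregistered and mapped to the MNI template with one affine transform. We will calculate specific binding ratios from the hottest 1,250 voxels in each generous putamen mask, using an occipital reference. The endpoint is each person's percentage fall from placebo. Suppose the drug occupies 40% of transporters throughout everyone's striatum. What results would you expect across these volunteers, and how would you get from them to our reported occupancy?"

The specific binding ratio is putamen counts minus occipital counts, divided by occipital counts. Near equilibrium it is proportional to available transporter, so 40% occupancy multiplies it by 0.6. An illustrative placebo ratio of 2.0 becomes 1.2, and one of 3.0 becomes 1.8.

The affine transform rescales each brain, so 1,250 template voxels represent different native volumes in different people. Together with partial-volume loss, this can make absolute ratios depend on head and putamen size, and hence on sex. However, both scans in a pair share the same anatomy and transform. Blurring and interpolation are linear, so each person's recovery factor multiplies both ratios and cancels in the percentage fall. Spill-in from the caudate cancels too, because its binding falls by the same fraction.

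Selecting the hottest voxels could matter if the drug changed the spatial pattern, but uniform occupancy preserves their true ranking. Selection also favors positive noise, somewhat more in the lower-contrast drug scan, which tends to understate occupancy. Averaging so many voxels in a high-contrast structure should keep this small. For illustration, upward biases of 0.03 on placebo and 0.05 on drug would turn the first example into about 38%.

Armodafinil might alter blood flow or tracer clearance, but the reference ratio at the usual delayed imaging time largely removes those effects, and the occipital cortex has negligible dopamine transporter. Three weeks is ample for drug washout and iodine-123 decay, while randomization balances order effects.

The volunteers should therefore show quite different absolute ratios but falls clustered around 40%, with test-retest scatter and no appreciable dependence on sex or head size. Material bias from this processing is unlikely, so the analysis can proceed as planned. Each occupancy is 100 × (1 − drug ratio/placebo ratio), and the reported value is the mean of the 24 estimates with its confidence interval.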